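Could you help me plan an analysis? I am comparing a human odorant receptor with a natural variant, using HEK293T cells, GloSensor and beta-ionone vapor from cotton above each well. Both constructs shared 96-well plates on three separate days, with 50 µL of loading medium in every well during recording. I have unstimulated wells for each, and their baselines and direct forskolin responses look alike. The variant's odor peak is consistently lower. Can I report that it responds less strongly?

The telling detail is that both constructs sat under the same 50 µL. A low vapor response can be an artifact when medium has been drawn down to a thin layer, but your wells were neither thinned nor mismatched, so analyze them as usual. Subtract each construct's unstimulated trace, take the peak, and calculate the ratio of variant to reference for each day. Report the mean ratio and its spread, counting days as replicates. You can then say that the variant responds less strongly in these cells at this dose.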